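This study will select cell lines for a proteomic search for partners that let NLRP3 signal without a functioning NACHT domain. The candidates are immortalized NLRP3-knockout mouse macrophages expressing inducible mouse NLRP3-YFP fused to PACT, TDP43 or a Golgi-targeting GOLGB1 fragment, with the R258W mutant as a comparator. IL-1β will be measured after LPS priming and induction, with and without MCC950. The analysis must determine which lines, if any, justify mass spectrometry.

MCC950 response will not be a selection criterion. These fusions cluster and signal without a trigger, and all three resist the drug, with only mild inhibition of the GOLGB1 version. Because R258W remains sensitive, that comparison would nominate every fusion without showing that any bypasses NACHT.

The primary analysis will instead compare each fusion with its own Walker A mutant, which cannot bind ATP. Loss of IL-1β release at similar expression will be classed as NACHT dependence. Pairs with unequal expression will be repeated after induction is adjusted.

Inhibited reference samples will receive RRx-001 at 0.1–0.5 µM or oridonin at 0.5–2.5 µM, since both suppress these fusions. Dosing will precede LPS and inducer by 30 minutes, and supernatants will be taken for ELISA at about 11 hours. Responses will be calculated within each construct as 100 × treated/vehicle. R258W will verify drug activity, and doses that inhibit a trimerized pyrin domain will be excluded.

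Only a fusion whose Walker A mutant keeps signaling will advance to mass spectrometry.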